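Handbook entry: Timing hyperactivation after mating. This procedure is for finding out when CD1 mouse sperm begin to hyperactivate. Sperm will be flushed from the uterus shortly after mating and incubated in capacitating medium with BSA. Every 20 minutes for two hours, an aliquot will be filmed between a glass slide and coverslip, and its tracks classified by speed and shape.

1. Coat slides and coverslips with 0.5% (w/v) agarose in purified water and dry overnight. Despite BSA, most fresh ejaculated sperm stick to bare glass by their heads, possibly through a coat of accessory gland secretions. Tethering lowers straight-line velocity and wanes during incubation, confounding your time course.
2. Split a fresh flush between coated and plain chambers, both 20 µm deep, since some sticking may persist. Count attached heads among about 200 motile cells each, and confirm equally vigorous beating.
3. Film every time point on a surface where few fresh cells stuck, reporting the attached fraction.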